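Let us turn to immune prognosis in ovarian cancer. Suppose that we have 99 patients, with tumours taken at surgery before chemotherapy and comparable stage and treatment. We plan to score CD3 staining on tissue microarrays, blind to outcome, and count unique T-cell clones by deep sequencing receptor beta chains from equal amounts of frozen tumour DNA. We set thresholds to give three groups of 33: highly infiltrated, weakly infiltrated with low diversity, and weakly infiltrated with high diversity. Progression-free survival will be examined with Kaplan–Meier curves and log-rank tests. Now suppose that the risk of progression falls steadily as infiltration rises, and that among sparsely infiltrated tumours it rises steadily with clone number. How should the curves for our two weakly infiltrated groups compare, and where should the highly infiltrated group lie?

I first wonder whether the cut-offs could manufacture the ordering. With risk changing steadily, moving a threshold changes the size of the separation, but shouldn't reverse its direction. Thresholds chosen to give equal groups also avoid searching for a favourable survival split.

Then I consider what the handling does. Fixation and antigen retrieval can alter CD3 staining, and small cores can miss patchy infiltrates. Freezing preserves DNA well, but samples a different piece, while amplification can lose rare clones or create false variants. With consistent processing and error filtering, I expect these effects mainly to blur the groups. Reversing them would require substantial errors tied to outcome, and nothing here suggests that.

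Equal DNA input also doesn't mean equal T-cell input. Among weakly infiltrated tumours, those with more clones may contain somewhat more T cells, whose protection could narrow the gap. However, I am told that risk rises with clone number within this group, so the direction is already specified. Template counts would help me distinguish diversity from abundance when interpreting it.

I therefore expect the weakly infiltrated, high-diversity curve to fall fastest, with the shortest progression-free survival, and the weakly infiltrated, low-diversity curve to lie above it. The highly infiltrated group should do better than the two weak groups combined and will most likely lie highest. The low-diversity curve could approach or overlap it, since that gap depends on the relative strengths of the two effects. With 33 patients per group, neighbouring curves may not differ significantly.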